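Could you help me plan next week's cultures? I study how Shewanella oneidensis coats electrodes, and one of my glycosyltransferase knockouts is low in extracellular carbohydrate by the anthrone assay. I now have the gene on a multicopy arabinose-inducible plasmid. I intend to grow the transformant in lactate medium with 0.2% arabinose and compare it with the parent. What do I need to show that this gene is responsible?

Add flasks without arabinose, and read them first. Background transcription may be all your knockout needs, while full induction can depress carbohydrate so far that a good construct looks useless.

Put the construct and the empty vector separately into both parent and knockout. Start all four without inducer, then grow each at zero, 0.002% and 0.2% arabinose. Keep your lactate medium free of glucose. Follow growth, sample at equivalent phases, and express carbohydrate per unit of cell density.

Within each dose, subtract the empty-vector knockout value from the value for the knockout with the gene. Divide by the gap between the empty-vector parent and knockout, then multiply by 100. Repeatable recovery without inducer answers your question.

Watch the parent carrying your construct closely. If induction leaves it slower or less productive than the empty-vector parent, failure at that dose tells you nothing. If it stays healthy and rescue is partial, induce more. Should nothing work, try one copy with its own promoter.

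The precedent is slim and comes from another genus, so let these controls decide.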